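It is tempting to conclude that Clostridioides difficile spores need a calcium signal because a chelator stops them germinating. In fact, they can germinate without added calcium. The chelator probably also removes traces that serve as a cofactor, so the negative condition lacks two things at once.

An alanine replacing one phosphorylated serine in phospholipase D1 sets a comparable trap. The stimulated response disappears, but so, reportedly, does resting activity, for reasons unknown. Glutamine there preserves resting activity. Both examples involve a control that takes away more than its designer intended, making the intended target seem indispensable.

Exercise

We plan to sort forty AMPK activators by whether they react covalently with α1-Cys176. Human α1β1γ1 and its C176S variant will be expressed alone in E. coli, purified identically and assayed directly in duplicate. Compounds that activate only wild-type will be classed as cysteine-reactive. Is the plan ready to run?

Solution

C176S is the negative condition, like the chelated buffer or the alanine mutant, so we must ask what else it lacks. Besides the thiol, it is missing a phosphate that stabilises a drug pocket. Reversible ligands of that pocket should therefore favour wild-type and could be misclassified as covalent.

The plan needs another step. Wild-type becomes about 60% autophosphorylated on β1-Ser108 in E. coli, whereas C176S shows none, despite remaining activatable. Oxidation of the cysteine during expression may drive this autophosphorylation, but that is untested. No gentler substitution is established here, so equalise the proteins after purification. Treat both with CaMKK2 and MgATP, follow Thr172 and Ser108 to a plateau, and confirm occupancy by mass spectrometry. Include A-769662 as a noncovalent control, and begin sorting compounds only when it activates both preparations.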